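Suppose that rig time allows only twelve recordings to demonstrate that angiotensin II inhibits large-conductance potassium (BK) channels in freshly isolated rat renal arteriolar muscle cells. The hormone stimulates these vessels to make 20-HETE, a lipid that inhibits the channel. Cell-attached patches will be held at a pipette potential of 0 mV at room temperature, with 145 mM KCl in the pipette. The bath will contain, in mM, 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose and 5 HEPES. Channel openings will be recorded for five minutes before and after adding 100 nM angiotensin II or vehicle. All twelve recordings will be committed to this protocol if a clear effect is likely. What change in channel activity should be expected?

What voltage does the patch actually experience? A pipette at 0 mV in cell-attached mode leaves it at the cell's resting potential, perhaps −50 mV in this bath. With potassium nearly equal on both sides of the patch, a 250 pS channel would pass about 12 pA inward. Openings would be easy to see, so driving force is no problem.

Would there be enough of them? At that voltage and roughly 100 nM internal calcium, BK open probability is very low. If I take one in ten thousand, five channels and millisecond openings, I get about 150 events in five minutes, probably clustered in bursts. Inhibition would have to be detected against a sparse, erratic baseline, with perhaps six treated cells.

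Is angiotensin II purely inhibitory here? Besides generating 20-HETE, it releases stored calcium, promotes calcium entry and depolarises the cell. The bath supplies 1.8 mM calcium, and the pipette does not clamp the cell's voltage, so all those changes reach the patch. BK opening rises roughly e-fold per 15 mV and steeply with calcium. Even if 20-HETE halved activity, a 15 mV depolarisation would leave it at about 1.4 times baseline before any calcium effect. Real inhibition could therefore appear as activation, and vehicle recordings would not separate the two.

Could the seal keep the signal from the channels? It excludes the hormone, but 20-HETE is made inside the cell and can reach the patch, so I dismiss that. Room temperature probably slows its synthesis, though that alone should not abolish the response.

My forecast is rare baseline openings followed by no clear decrease, and quite possibly a transient increase. I am fairly sure the risk is too high to commit all twelve recordings. Instead, use a high-potassium bath with the patch held at a depolarised voltage, and fix internal calcium using ionomycin and buffered bath calcium, so that there is steady, measurable activity for the hormone to inhibit.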